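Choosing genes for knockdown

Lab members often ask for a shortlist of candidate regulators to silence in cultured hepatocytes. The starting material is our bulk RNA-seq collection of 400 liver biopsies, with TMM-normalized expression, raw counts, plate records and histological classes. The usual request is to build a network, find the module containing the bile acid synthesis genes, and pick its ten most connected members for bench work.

Test every normalized gene for dependence on library size before building the network, and correct gene-wise if you find it. Many genes' counts are not proportional to library size, so one factor per sample can leave or introduce trends. Shared trends can manufacture hubs, while opposing trends can hide true neighbours.

1. Compute L, the log library size, from filtered raw counts, and take each normalized gene's Spearman correlation with it. This check matters most, because neither a tidy PCA nor a single plate excludes trouble. TMM's vulnerability is inferred from its form, so let your data decide.
2. Look at both tails, since trends run either way. Chance leaves about 95% of genes within ±2/√n, or ±0.10 here. If dependence is negligible, keep TMM.
3. Plot candidates against L, however abundant. Compare each key edge with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)], which shows the correlation of genes A and B with L held fixed.
4. To correct by RUV-III, take every class-by-plate group of at least 12 biopsies. Average the log raw counts of its three largest libraries, then its three smallest. These paired pseudo-samples should differ mainly technically. Add pairs across plates if plate effects are unwanted.
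5. Centre each pair on its mean, stack them, and use the top k right singular vectors as the rows of α. These capture each gene's unwanted response.
6. Select controls with little biological variation, such as housekeeping genes, so that biology is spared. From sample-by-gene log raw counts Y, take centred control columns Yc and the matching columns αc. Calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹.
7. Build the network from Y − Wα. Use the lowest k that clears the dependence and retains classes and known co-expression, because correction can also remove confounded biology. Without usable groups, substitute per-gene regression on L.
8. Before ordering reagents, verify key edges on another platform and examine cell composition, which can also link genes.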